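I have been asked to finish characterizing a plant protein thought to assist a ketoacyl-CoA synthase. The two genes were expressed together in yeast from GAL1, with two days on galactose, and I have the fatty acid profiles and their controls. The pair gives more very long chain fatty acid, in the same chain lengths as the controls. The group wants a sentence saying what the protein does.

Writing "it affects only quantity" could misassign its function, because galactose induction can hide an entire elongation cycle. I will first move both genes behind constitutive GPD on high-copy plasmids and grow a wild-type diploid in selective glucose at 30°C for 72 hours. Promoter, sugar and time should change together, since the responsible factor is unknown. A longer product absent from empty-vector and both single-gene controls would support extension. This advice rests on maize proteins, so I must test it on mine, keeping any ceiling provisional across regimes and hosts.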